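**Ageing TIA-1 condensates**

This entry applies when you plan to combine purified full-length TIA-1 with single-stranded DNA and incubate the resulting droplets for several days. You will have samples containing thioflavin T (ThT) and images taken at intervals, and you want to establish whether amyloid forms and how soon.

1. Record bulk ThT fluorescence from mixing. Watching droplets misses fibril formation, because they stay the same shape and look equally bright throughout.
2. Run a DNA and dye blank, to reveal signal unrelated to protein.
3. If the curve clearly exceeds the blank and plateaus, read off its time to half-maximum. Repeat with independent preparations, since timing varies.
4. Compare fresh and aged samples by negative-stain electron microscopy, because fluorescence alone does not prove fibrils.
5. When the signal rises and new fibrils appear, record amyloid and its half-time, without requiring any visible droplet change.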